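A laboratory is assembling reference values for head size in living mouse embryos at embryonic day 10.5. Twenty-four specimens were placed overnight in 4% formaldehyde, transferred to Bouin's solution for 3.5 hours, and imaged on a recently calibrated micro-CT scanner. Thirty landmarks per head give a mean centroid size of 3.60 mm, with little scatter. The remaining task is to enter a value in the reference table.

Divide the measured size by the fraction that survives fixation, using 0.735 for this schedule unless you have your own calibration:

Fresh size ≈ 3.60 mm / 0.735 ≈ 4.9 mm.

Tabulate all three numbers. Bouin's can reduce the linear dimensions of these heads by roughly a quarter, probably by withdrawing water, and neither scanner calibration nor low scatter reveals a loss shared by every specimen. A conventional allowance for 10–20% shrinkage gives only 4.0–4.5 mm. Adding back the percentage lost also falls short, since that percentage refers to the larger, original head. No cube root is needed, because centroid size, the square root of the summed squared distances of landmarks from their centroid, is a length.

The correction assumes similar shrinkage along every axis and cannot repair distorted shape. Its supporting evidence is limited, and findings differ among laboratories. To verify it, photograph embryos submerged in the same pose when fresh, fixed and scanned. Place identical landmarks, and divide each step's mean centroid size by the fresh mean.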